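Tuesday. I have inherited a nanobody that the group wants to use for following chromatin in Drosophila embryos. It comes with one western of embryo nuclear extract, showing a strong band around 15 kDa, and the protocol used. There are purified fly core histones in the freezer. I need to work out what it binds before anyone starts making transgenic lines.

Above all, I must put natural partners in the same lane on my first gel. The embryo band could be H2A and H2B overlapping and refolding together as the SDS comes off. If the nanobody needs that dimer, lone histones would show nothing, and I might waste weeks chasing an embryonic modification.

With 15 wells, I'll put ladder in 1, extract in 2, and H2A, H3, H2B and H4 in 3–6, so spillover cannot unite partners. H2A/H2B goes in 8, H3/H4 in 9 and all four in 10. Lanes 13–15 get ladder, extract and all four. Spare wells get sample buffer.

I'll use assembled complexes if we have any, and otherwise mix equimolar amounts. I'll start around 0.5–1 µg per histone, identical alone and mixed, adjusting against histone staining in an extract load that gives signal.

Should I improve the separation? No, that might remove the overlap, so the inherited gel and transfer conditions stay. After checking Ponceau, I'll cut through lane 13, probe 1–12 with nanobody and give the rest only detection reagents.

If one histone reacts, it suffices. If a pair reacts and its members don't, binding needs a partner. If only the full mix reacts, I'll drop each histone in turn.

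This behavior is documented for just one nanobody, so I need my own confirmation. For an overlay, I'll blot each partner separately, incubate duplicate strips in the other partner or buffer, wash and probe. Only partner-treated strips should react. For ELISA, I'll coat single histones, dimers, tetramers and nucleosomes in dilutions from about 10 µg/mL, including an irrelevant nanobody and conventional histone antibodies to verify that negative subunits are present.

Variants, modifications and other proteins move up my list if complexes fail too. Even success won't tell me whether the nanobody touches both chains or one folded by the other.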